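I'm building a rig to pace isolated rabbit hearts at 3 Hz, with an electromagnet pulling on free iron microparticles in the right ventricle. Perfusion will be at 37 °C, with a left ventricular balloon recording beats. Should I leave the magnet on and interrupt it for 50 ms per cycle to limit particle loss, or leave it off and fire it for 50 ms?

Both options have the same edges, but they give an unattached object very different times to come loose. If it acts by impact and is recaptured before it has shifted, it gets no run-up and delivers little more than pressure.

This probably explains why short interruptions retain particles yet barely pace rat hearts. Your rabbit preparation may behave likewise, making a sound rig look too weak.

Start with the second option, keeping the field fully off for most of the cycle and tolerating some loss. Gather the particles with steady current through injection and for 30–60 seconds more. Then try square pulses at double that current, 50 ms on and about 283 ms at zero. To settle it for your rig, run the interrupted mode first and change over without adding iron. If timing is the obstacle, the balloon trace should lock to the brief pulses.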